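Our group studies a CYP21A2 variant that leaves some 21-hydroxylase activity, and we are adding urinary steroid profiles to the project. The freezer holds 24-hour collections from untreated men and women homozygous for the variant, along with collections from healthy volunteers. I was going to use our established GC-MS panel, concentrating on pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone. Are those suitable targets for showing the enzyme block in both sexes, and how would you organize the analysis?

The deciding detail is that your urine comes from people. Human adrenals express CYP17A1, so a 21-hydroxylase block causes 17-hydroxyprogesterone and 21-deoxycortisol to build up. Your three targets are their established urinary metabolites, and your panel is appropriate.

Target selection needs rethinking when the urine comes from adult mice. Their adrenals lack CYP17A1, and the progesterone that accumulates gives rise to a tetrahydroprogesterone with three more hydroxyls, which reasoning from human metabolism misses. That marker does not carry over to your participants, so proceed in the ordinary way.

1. Confirm that each collection is complete and record its volume. Note age, sex, medication and, where relevant, menstrual phase or pregnancy.
2. Add your internal standards, then extract, hydrolyze and derivatize according to the validated procedure. Include a blank and quality controls in every batch, and mix patient and volunteer samples in the run order.
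3. Measure pregnanetriol and 17-hydroxypregnanolone, which reflect 17-hydroxyprogesterone, and pregnanetriolone, which reflects 21-deoxycortisol. Verify retention times and qualifier ions against authentic standards.
4. Measure tetrahydrocortisone, tetrahydrocortisol and 5α-tetrahydrocortisol in the same run to represent cortisol output.
5. Multiply each concentration by the 24-hour volume to obtain daily excretion. Also divide each precursor metabolite by the sum of the three cortisol metabolites.
6. Compare these values with your volunteers and with reference intervals matched for age and sex. Review any borderline profile alongside serum 17-hydroxyprogesterone, with ACTH stimulation if the endocrinologist considers it necessary.

Raised precursor metabolites and raised ratios support the enzyme block in both men and women. Cortisol metabolite excretion may remain normal when some activity is preserved, so normal output alone does not argue against the defect.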